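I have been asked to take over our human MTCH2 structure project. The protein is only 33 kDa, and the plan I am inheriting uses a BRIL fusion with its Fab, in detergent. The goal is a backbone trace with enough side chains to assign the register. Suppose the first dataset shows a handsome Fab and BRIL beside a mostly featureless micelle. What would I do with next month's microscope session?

I would first refine those particles with a mask on MTCH2, since better processing might recover something. But I would not give the month to linkers. Even a well-designed BRIL fusion leaves this protein too poorly resolved to trace, probably because the added mass shifts against it. A nanobody-binding loop taken from its relative UCP1 gives maps I can build into.

So I need UCP1 residues 198–218 in place of MTCH2 203–222, along with L199V, A200Y and T226A. That costs me a native loop, but the chimera still inserts substrates. I also need three purified binders: NabFab, anti-Fab nanobody and pMb65. To accept NabFab, pMb65 must lose its first three residues and carry V5R, A17P, P27A, K89E, Q123K and Q126P.

I'll extract in 2% undecyl maltoside, purify in 0.07%, and combine target, pMb65, NabFab and anti-Fab nanobody at 1:1.5:2:2.5 by moles overnight at 4°C. After gel filtration I'll freeze at 3.4–5.9 mg/ml. Unless masking makes the old map traceable, next month's session goes to these grids.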